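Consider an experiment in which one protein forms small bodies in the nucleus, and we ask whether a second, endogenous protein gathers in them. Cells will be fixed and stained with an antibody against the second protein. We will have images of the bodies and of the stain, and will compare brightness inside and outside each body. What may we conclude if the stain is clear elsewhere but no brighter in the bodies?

A bright spot requires both accumulated protein and an antibody that detects it there. A missing spot therefore cannot say which requirement failed. Staining elsewhere does not resolve this: one p32 antibody stains an overexpressed fusion in nucleoplasm and cytoplasmic clumps but misses its nuclear puncta.

It follows that we must supply visible target and test detection. Co-express the body-forming protein with a fluorescent fusion of the target that keeps its epitopes and reaches the nucleus. Use the same antibody and protocol, with a distinguishable secondary, because staining a tag or another component tests a different antibody. Confirm detection of the diffuse fusion, then look for antibody enrichment in bodies located by the fusion's fluorescence.

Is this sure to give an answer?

No. The fusion may never enter the bodies, leaving the antibody unvalidated there. The check also only tests detection. The cause of the p32 failure is unknown, and changing antibody or fixation is an unproven remedy.

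If the antibody tracks the fusion, report "no detectable enrichment". If it misses fluorescent bodies, report endogenous recruitment as undetermined.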